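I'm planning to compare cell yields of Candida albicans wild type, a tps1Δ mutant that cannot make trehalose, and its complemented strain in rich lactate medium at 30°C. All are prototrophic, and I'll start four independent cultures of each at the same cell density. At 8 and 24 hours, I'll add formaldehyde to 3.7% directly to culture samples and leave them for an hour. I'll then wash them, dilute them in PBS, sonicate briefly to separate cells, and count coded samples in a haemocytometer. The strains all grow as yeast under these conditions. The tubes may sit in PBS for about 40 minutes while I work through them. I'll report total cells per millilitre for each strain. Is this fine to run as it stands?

The figure you will record is the number of recognisable cells over a grid, multiplied by a dilution factor. For it to reflect yield, cells must stop dividing when sampled, survive handling, separate from one another and reach the chamber in proportion to their abundance. What matters is whether losing trehalose could alter any of those steps without altering growth.

The most tempting worry is the wait in PBS. Trehalose protects yeast against several stresses, so the mutant might lose viability during washing, sonication or standing in buffer. That could distort a colony count, but your cells will already have spent an hour in 3.7% formaldehyde, and a dead cell counts just as well as a live one. They would have to disintegrate to go missing, which is very unlikely for fixed, walled yeast over 40 minutes. Adding fixative directly to the sample also means no live cell experiences the wash, and division should stop promptly.

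Next, the strains could differ in how many cells make up each visible object. Filaments would make that serious, and I know that tps1 mutants can differ in hyphal development, but you say all three grow as yeast here. Sonication deals with ordinary clumping, you would see any remaining clusters down the microscope, and coding keeps judgements about buds from favouring a strain. Settling in the tubes is reversed by normal mixing before loading, and I see no reason to expect appreciable strain-specific losses from pelleting fixed yeast.

Finally, a true difference in number could have an unintended cause. Sugar sensitivity is a known complication of tps1 mutants in some yeasts, but you are growing them on lactate at a mild temperature. Prototrophy removes nutritional marker effects, and the complemented strain tests for unrelated mutations. Cell size could change biomass without changing number, but cells per millilitre is exactly what you intend to report.

I am confident that your counts will measure what you want them to, so yes, run it as it stands.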